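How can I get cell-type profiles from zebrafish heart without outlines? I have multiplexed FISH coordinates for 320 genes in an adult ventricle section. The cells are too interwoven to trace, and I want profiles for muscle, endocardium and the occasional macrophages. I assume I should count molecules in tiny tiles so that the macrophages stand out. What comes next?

Use independent component analysis, but test larger tiles first. It separates overlapping signals, so a macrophage can share its tile with muscle. Tiny tiles look pure largely because they are nearly empty, and the resulting components may each represent just one gene.

About 40 µm is a reasonable first guess. That figure rests on limited experience in mouse brain, so check it in your heart section:

1. Make tiles of 10, 20, 30, 40, 60 and 90 µm, discarding any with under five counts.
2. Run sctransform, keeping every gene, followed by FastICA with roughly 100 components.
3. Flip components so their largest absolute weight is positive, and require kurtosis above 3.
4. For each component, calculate z = (loading − mean) / SD and tally genes with |z| ≥ 3.
5. Plot the percentages of components with a tally of one, and of three or fewer, against tile size.

Take a size safely larger than where those curves jump, provided your anatomy remains visible. Then look for a spotty component carrying several macrophage markers together.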